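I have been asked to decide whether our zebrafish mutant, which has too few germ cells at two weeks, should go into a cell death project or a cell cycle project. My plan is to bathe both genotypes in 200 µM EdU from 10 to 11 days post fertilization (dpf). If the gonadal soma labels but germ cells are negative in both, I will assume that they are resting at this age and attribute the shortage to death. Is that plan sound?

Trusting the soma as a positive control is the usual approach, but this immersion can leave multiplying germ cells unlabeled beside well-labeled somatic cells. Two negative genotypes could hide a real proliferation defect, and I would pick the wrong project.

Labs get different results here, so I will first run my protocol on about ten wild types, with vehicle-only siblings, and stain for EdU, Vasa and phospho-histone H3 (pHH3). I will also count germ cells in untreated siblings at 10 and 12 dpf. Rising counts without germ cell labeling would mean that my assay misses proliferation.

In that case I will compare unexposed, closely age-matched larvae, detecting pHH3 with tyramide amplification and scoring Vasa-positive cells with signal throughout the nucleus. That percentage is only a relative index, so I will pair it with whole-gonad counts at 8, 10, 12 and 14 dpf.

Lower pHH3 and slower growth in mutants would favor the cell cycle project. If pHH3 is similar while numbers lag, I will test for cell death directly.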